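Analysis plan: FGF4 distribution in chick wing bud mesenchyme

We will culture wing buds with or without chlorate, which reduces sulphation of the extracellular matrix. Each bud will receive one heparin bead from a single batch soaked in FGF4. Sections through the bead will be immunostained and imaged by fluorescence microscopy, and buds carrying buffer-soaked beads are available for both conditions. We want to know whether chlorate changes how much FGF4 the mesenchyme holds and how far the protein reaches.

The first outcome will be the FGF4 signal on the beads themselves. Tissue can alter how quickly a bead loses protein, so equal loading does not guarantee equal sources at fixation. A single late comparison could mistake a depleted bead for poor spread.

**Sampling.** Both groups will be fixed at one, two and four hours and processed in parallel.

**Source.** In every bud, we will measure a thin band just inside the bead's outer edge. If it saturates, we will add a shorter exposure, identical for all groups.

**Tissue.** We will measure 10 µm rings out to about 200 µm. Corresponding blank-bead backgrounds will be subtracted from bead and tissue values, and all values will be scaled to the mean innermost ring of the one-hour controls.

**Profiles.** We will calculate each profile's area and use residuals to choose between an exponential and a power law, log I = a + b log d, where I is intensity and d is micrometres from the bead edge. The slope b describes decay, and a estimates log intensity at 1 µm.

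**Source comparison.** Before testing gradients, we will analyse bead signal by two-way ANOVA on treatment and time, with confidence intervals. Intercepts will be checked for agreement, although they come from tissue and cannot replace bead readings.

**Decision rule.** Area and slope differences will count as tissue effects only where bead signals match. Otherwise we will report depletion and use earlier, matched times. If none exist, we will state that source and tissue effects are inseparable. We will not divide by final bead signal, because the gradient also reflects earlier output. Steady state will be claimed only where a group's successive profiles agree.

**Limits.** The evidence for depletion comes from one ligand in mouse forebrain, so a pilot will establish our own time window. Any depletion could reflect faster release or lower stability, and might explain only part of a gradient's loss.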